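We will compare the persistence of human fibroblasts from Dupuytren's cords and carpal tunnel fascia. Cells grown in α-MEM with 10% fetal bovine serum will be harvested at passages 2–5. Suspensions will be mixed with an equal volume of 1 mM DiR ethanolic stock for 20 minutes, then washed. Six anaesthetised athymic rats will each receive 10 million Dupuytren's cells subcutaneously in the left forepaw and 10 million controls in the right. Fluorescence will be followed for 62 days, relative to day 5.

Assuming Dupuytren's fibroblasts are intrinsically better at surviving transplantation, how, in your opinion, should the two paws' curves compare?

Mixing a suspension with an equal volume of ethanolic stock exposes the cells to about 50% ethanol and 500 μM DiR for 20 minutes. DiR itself is usually tolerated at low micromolar concentrations, and any unequal dye toxicity here is overwhelmed by the solvent. That much ethanol permeabilises membranes and denatures proteins, so essentially all cells in both preparations will die before washing.

Treating both sides identically does not cancel this error, because it removes the survival difference being measured. Nor will imaging expose the failure. DiR remains fluorescent in dead membranes and in the macrophages that ingest them, which athymic rats retain. Normalising to day 5 merely rescales the signal from this debris.

The two curves should therefore be broadly similar, probably fading slowly over weeks, with no advantage attributable to Dupuytren's cell survival. Any gap would reflect dye retention or clearance. Before animals are injected, labelling should be changed to roughly 1–10 μM DiR with no more than 1% ethanol, and viability confirmed in both populations. Because dye outlasts cells even then, persistence should be verified with a luciferase reporter or human-specific histology.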